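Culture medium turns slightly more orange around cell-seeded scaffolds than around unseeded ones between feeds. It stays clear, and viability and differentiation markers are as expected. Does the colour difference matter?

No, that is normal. Living cells release lactate and CO₂, which lower the pH slightly and shift phenol red from red towards orange. Unseeded scaffolds have no metabolism, so their medium stays redder. With clear medium and the expected viability and differentiation, you can keep your current feeding schedule.

The shift may grow as the cells multiply. If the medium starts turning yellow before a feed is due, add about half as much medium again or feed a day earlier, doing the same for all groups. Judge the colour straight out of the incubator, because it drifts pink as CO₂ escapes on the bench.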